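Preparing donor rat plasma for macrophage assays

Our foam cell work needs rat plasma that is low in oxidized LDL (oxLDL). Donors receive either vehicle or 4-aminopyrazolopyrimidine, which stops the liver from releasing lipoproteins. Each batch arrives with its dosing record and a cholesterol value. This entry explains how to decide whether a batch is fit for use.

1. Add EDTA and antioxidant to a test aliquot at collection, because oxidation continues in the tube.
2. Assay oxLDL by E06 immunoassay in equal volumes of treated and vehicle plasma. Cholesterol cannot substitute: half the LDL, oxidized twice as heavily, delivers the same oxLDL. This can happen in mice, so check your rats.
3. Accept only batches whose oxLDL per mL falls beyond assay error and vehicle variation, since cells receive plasma by volume.
4. If batches fail, reduce oxidation in the donors too and retest, because blocking secretion may be insufficient.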